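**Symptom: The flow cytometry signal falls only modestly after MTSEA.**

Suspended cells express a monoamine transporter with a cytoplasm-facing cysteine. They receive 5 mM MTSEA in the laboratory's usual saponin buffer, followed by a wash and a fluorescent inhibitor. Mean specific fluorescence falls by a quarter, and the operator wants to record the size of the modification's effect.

Recording a 25% effect could greatly understate it, since unreached transporters still bind normally. MTSEA is nominally permeant, but insufficient permeabilization can limit its access even at 5 mM.

**Remedy:** Vary saponin from zero to well above the usual dose, running an MTSEA dilution series at each level. Normalize to matching saponin-only tubes, and verify that they retain specific membrane binding. Select the lowest level giving maximal inhibition with binding preserved. Accept a partial effect, or calculate a rate, only after inhibition stops increasing with both detergent and reagent.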